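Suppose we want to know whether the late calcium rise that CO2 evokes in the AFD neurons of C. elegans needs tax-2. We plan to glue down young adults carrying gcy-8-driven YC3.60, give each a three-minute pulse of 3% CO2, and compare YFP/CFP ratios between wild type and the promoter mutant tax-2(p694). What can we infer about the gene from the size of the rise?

A hasty reading would call the rise independent of tax-2, because it grows in p694. That inference assumes the allele leaves no function in AFD, and it probably leaves some. Requirement therefore needs the null, tax-2(ot25), whose recordings lack the rise.

But a recording reflects both calcium and sensor signal, and gcy-8 depends on tax-2, so the null is dim and could hide a rise. Since averaging can cancel dip against rise, calculate (Rf − R0)/R0 for each phase. Image both alleles, and call the rise absent only if equally dim wild type, at the same exposure, shows it.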